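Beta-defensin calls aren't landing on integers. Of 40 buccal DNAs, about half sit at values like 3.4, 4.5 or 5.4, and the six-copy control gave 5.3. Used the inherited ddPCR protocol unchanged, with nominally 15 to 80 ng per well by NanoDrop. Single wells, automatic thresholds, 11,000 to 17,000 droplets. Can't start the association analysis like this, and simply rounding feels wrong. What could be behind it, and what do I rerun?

Your control suggests a systematic undercount of about 12%, so 3.4 could well be four. Don't round.

My first suspect is automatic thresholds calling target rain negative, so inspect the plots and rethreshold manually. Next is uneven amplification from degraded or inhibited buccal DNA. Dilution relieves inhibition, while degradation needs short, size-matched amplicons. Input matters too, because 80 ng leaves few negatives at high copy number, while NanoDrop can greatly overestimate human DNA. Linked copies are less likely with repeats this large.

Rerun the control and six awkward samples in triplicate at 15 to 20 ng, calculated from your reference counts, with and without a digest that spares both amplicons. Once the control reads six, repeat all 40 that way. If it stays low, try another reference assay and a second known control.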